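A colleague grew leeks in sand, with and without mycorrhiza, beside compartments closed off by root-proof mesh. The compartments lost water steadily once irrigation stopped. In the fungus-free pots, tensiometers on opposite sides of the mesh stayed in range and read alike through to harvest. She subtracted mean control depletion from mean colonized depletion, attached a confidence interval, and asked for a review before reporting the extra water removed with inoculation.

Subtracting treatments is standard, but it overstates the benefit when drying soil loses contact with mesh. Water then lingers in control compartments, and hyphae get credit for restoring ordinary flow.

Such a barrier would produce a potential difference across the mesh. Her controls showed none while water was leaving, right through the drying range, so their compartments remained connected. There is nothing for a mesh correction to remove. Her subtraction stands, and she should report it with its interval as the extra depletion with inoculation in this sand.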